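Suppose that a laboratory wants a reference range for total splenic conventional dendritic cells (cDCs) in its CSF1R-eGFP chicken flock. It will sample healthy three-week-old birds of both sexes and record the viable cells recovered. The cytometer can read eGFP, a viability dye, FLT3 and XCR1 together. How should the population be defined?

The built-in label invites us to equate a cell type with the activity of a transgene. Yet transgenes can miss some of their intended cells, making the population's contribution look smaller. In mice, one driver used to delete a neuronal receptor leaves many targeted cells with working receptors, weakening the apparent effect. Here, cDCs missed by the reporter would go uncounted, shifting the whole reference range down.

For reasons still unknown, eGFP is low or absent in about 20% of this line's splenic cDCs, although their surface CSF1R is no lower. Define cDCs as the FLT3-high XCR1-positive cluster among all live singlets, excluding weak FLT3 staining. Multiply their fraction of live singlets by the viable cells recovered. Examine eGFP last, with a non-transgenic bird setting the boundary, and include both fractions in the total.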